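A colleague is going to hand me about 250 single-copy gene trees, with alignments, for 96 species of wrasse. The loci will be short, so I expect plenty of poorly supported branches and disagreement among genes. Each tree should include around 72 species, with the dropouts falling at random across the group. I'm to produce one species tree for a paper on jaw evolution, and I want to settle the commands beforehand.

How well a summary method performs depends on how many species each gene lacks and how those gaps are distributed. With noisy, conflicting gene trees, simulations favor hybrid weighted ASTRAL over ASTRAL-III when a random 20–60% are absent. The order flips at 80%, and scattered gaps on that scale are what call for Asteroid and unweighted ASTER next to ASTRAL-III.

My trees will keep 72 of 96 wrasses, so only a quarter are missing, and at random. That is within the range where the weighted method does well, and the ordinary analysis is the right one.

I'll leave the poorly supported branches in place and have IQ-TREE calculate aBayes values from each alignment. After gathering the annotated trees into one file, I'll call `astral-hybrid -x 1 -n 0.333 -i genes.tre -o species.tre`. Those options already turn each support s into (3s − 1)/2, so the values go in exactly as IQ-TREE writes them.

The tree from that run is the one I'll pass along for the jaw paper.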